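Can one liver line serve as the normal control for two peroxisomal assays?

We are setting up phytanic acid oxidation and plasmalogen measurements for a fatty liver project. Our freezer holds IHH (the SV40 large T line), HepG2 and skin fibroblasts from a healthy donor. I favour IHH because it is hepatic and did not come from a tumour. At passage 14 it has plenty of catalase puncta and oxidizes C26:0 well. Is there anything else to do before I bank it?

IHH is the wrong normal control for both assays. It has no detectable PEX7, so enzymes bearing a PTS2 signal are stranded in the cytosol. These include phytanoyl-CoA hydroxylase and alkyl-DHAP synthase, which leaves α-oxidation and plasmalogens markedly deficient. Your two checks pass regardless, because catalase uses PTS1 and C26:0 oxidation is preserved.

Bank HepG2 for phytanic acid work and the fibroblasts for plasmalogens. If you want just one cell type and can give up liver origin, the fibroblasts cover both.

Don't assume HepG2 will do for plasmalogens. Its levels vary between laboratories and can be very low. Assay your stock together with the fibroblasts, and compare their ratios of C18:0 dimethylacetal to C18:0 methyl ester before deciding.

Since the IHH finding traces to one stock, test yours by adding a peroxisomal thiolase antibody to the catalase stain, with HepG2 alongside. A thiolase haze around sharp catalase dots points to the defect, and a blot showing only uncleaved thiolase supports it. In that case, keep IHH as a plasmalogen-deficient model.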